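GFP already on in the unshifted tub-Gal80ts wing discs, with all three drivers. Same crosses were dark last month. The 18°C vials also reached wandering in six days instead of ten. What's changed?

Your 18°C vials are almost certainly running warm. Wandering at six days is what you'd expect at an average of roughly 23 to 25°C, where Gal80ts can begin to leak, and that average could hide spells near 29°C. A lost Gal80ts could explain the GFP, but wouldn't speed up development.

The likely causes, in order, are these:

- The incubator has stopped cooling properly or been reset. Check the setpoint, any day/night programme, the fan and whether the coil has iced up. Other people's flies should be early too.
- Your shelf has a hot spot. Lamps, a motor or blocked airflow can warm vials while the display still reads 18°C, in which case moving them should fix it.
- The vials are spending long periods somewhere warmer, through a door left ajar, power cuts or trays left out. Brief handling wouldn't gain you four days.

Put an independent thermometer in a vial of water beside the crosses and read it after an hour. Then leave a logger or min/max thermometer there for 48 hours, ideally with a second on another shelf. High readings on both implicate the whole incubator, one high reading means a hot spot, and regular peaks point to the lights or a programme.

Meanwhile, set up fresh crosses in another incubator that you've measured at 18°C, and keep them there from egg laying onwards. You can reuse the parents in new vials. Wandering should return to about ten days and unshifted discs should be dark, with siblings given 24 hours at 29°C as your positive control. If the timing recovers but the GFP stays, test whichever Gal80ts stock the crosses share and replace it from a backup.

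I'd discard the affected cohorts for any timed experiment, including the shifted ones, because Gal4 was active early and cooling them now won't undo that. Use your vial dates to work out when development sped up, and warn anyone sharing the incubator, since their stocks will need flipping sooner.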